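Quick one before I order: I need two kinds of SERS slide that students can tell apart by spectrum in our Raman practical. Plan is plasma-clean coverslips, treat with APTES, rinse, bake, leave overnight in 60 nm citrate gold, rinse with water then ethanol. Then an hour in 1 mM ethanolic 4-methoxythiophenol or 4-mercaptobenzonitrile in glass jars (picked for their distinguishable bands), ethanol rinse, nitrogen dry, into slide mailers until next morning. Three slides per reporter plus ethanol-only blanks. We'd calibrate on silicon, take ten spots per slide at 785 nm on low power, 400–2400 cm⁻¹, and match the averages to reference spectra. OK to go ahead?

The reporter supply is comfortably large. A 10 mL jar at 1 mM holds 10 micromoles of thiol, while the gold on a coverslip needs roughly a nanomole for a monolayer. Aromatic thiols displace citrate within minutes at that concentration, so an hour is ample. Overnight is also reasonable for 60 nm particles to diffuse to the aminated glass and form a partial layer, and rinsing and baking the APTES limits loose silane that could clump the colloid.

Signal strength is the closest call. Isolated 60 nm spheres resonate near 535 nm and enhance only modestly at 785 nm, so most of your signal will come from pairs and small clusters. Rinsed and dried films usually contain these, and a laser spot a micron or two across should cover roughly tens to hundreds of particles. Brightness will vary, but ten spots should be enough when identification rests on band positions. Glass fluorescence near 1400 cm⁻¹ is broad, and your blanks will reveal it.

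Both reporters have ring bands near 1080 and 1590 cm⁻¹, but only the benzonitrile has the stretch near 2225 cm⁻¹. That falls at about 950 nm, where a silicon detector is less sensitive but still useful, and your range includes it. Overnight storage is short compared with the usual deterioration of these monolayers in the dark. Transfer between slides should be negligible once free thiol is rinsed off, and low power limits laser damage.

None of these risks looks large enough to justify a change, so go ahead and order as planned. I am fairly confident the students will be able to distinguish the slides, with the nitrile band as their clearest marker.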